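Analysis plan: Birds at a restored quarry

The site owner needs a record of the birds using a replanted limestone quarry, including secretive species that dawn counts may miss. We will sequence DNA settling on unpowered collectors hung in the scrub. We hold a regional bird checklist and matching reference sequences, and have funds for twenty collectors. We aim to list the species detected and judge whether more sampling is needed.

We will pair dry sterile cotton gauze with DNeasy Blood & Tissue and allow no kit substitution. Stickier surfaces seem more efficient, but paraffin gauze can roughly halve the taxa recovered, as can an unsuitable kit, while adhesive plate seals give persistent off-target bands.

Squares measuring 7.5 cm will hang on decontaminated steel rings for two days before storage at −20°C. Each will be lysed whole for one hour without beads and eluted twice in 50 µL, with five minutes of incubation before the first spin. General vertebrate primers will target birds, and mammal primers with a human blocker will broaden the inventory. PCR will start at 40 cycles, and triplicates will be pooled once the bands are clean.

The primary outcomes will be wild bird taxa per collector and their accumulation curve. Poultry will be reported separately. A curve still climbing at twenty will prompt further sampling, and non-detection will not count as absence. Because the supporting evidence is slim, we will first pilot equal-sized cotton and paraffin collectors together, with randomly assigned kits.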